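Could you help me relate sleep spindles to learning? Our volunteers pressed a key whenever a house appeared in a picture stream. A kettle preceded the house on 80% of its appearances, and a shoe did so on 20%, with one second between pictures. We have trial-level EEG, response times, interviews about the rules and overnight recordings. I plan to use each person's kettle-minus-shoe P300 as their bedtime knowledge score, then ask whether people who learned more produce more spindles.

A quick correlation could count cautious volunteers as poor learners. People who know the rule prepare on only some trials, and the P300 enhancement appears to follow that preparation.

Validate the score first, using correctly detected houses and mean parieto-occipital amplitude 300–600 ms after the cue. Separate early from late trials, and rule reporters from non-reporters.

1. Within each volunteer, pair every shoe trial with an unused kettle trial within 5 ms in response time, choosing the nearest in the session. Average the kettle-minus-shoe differences. Repeat at 10 and 15 ms.
2. Among kettle trials, calculate fastest-third minus slowest-third amplitude.
3. Compare both with your original difference, bootstrapping volunteers for confidence intervals.

If matching removes the difference and speed recreates it, your spindle correlation would concern cue use. Take knowledge from the interviews or a forced-choice test instead. A difference surviving every tolerance supports cue sensitivity beyond speed, although scarce shoe pairs may make individual scores unreliable. Findings vary between laboratories, so let these checks decide for your recordings.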